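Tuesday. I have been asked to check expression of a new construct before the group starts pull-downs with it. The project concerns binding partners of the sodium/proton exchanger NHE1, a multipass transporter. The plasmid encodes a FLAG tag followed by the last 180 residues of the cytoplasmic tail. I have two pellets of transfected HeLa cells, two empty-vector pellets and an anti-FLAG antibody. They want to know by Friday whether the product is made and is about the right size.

I should boil these samples in Laemmli buffer and run an ordinary Western blot. The transporter's name did make me pause, because very hydrophobic multipass proteins can vanish from a blot after warming in SDS, sometimes even at 37°C, probably by aggregating. For the full-length exchanger, I would put a room-temperature aliquot on the first gel and look at it before calling anything negative.

This plasmid, however, encodes only a piece of the cytoplasmic tail. The product is soluble and has no transmembrane helices, so the reason for that precaution is missing. What counts is the polypeptide that the antibody will detect, and an extra temperature condition is not worth the lanes here.

I will lyse one pellet of each kind, add reducing sample buffer and heat at 95°C for five minutes. Then I will load equal amounts on a 15% gel, transfer, and probe for FLAG and a loading control. A band near the predicted size that is absent from the empty-vector lane will clear the construct for pull-downs.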